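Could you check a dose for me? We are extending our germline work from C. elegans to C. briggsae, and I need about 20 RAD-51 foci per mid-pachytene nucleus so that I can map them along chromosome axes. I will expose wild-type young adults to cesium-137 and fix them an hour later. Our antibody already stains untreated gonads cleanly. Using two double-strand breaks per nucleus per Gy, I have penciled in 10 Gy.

That will probably be too little. At one hour, wild-type C. elegans gains only about 0.7 mid-pachytene foci per Gy, a third of what break yields suggest, so expect totals near 12 at 10 Gy and 25 at 30 Gy. Fewer breaks may form, or some may be repaired quickly or without RAD-51.

Start from dose ≈ (target foci − 5) / 0.7, which gives about 21 Gy. This line comes from one laboratory, results elsewhere are mixed, and your species may differ, so test it.

Pilot 0, 10, 20, 30 and 45 Gy, keeping your one-hour recovery. Score at least six gonads per dose across two biological replicates, using deconvolved stacks with 0.2 micrometer steps and skipping heavily stained apoptotic nuclei. Interpolate the dose for 20 foci and confirm it in fresh animals.

Because you are mapping positions, aim for 30 Gy or less. In C. elegans, the normal preference for the outer thirds of each axis essentially disappears by 60 Gy. Compare your irradiated axes with untreated ones before trusting the map.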